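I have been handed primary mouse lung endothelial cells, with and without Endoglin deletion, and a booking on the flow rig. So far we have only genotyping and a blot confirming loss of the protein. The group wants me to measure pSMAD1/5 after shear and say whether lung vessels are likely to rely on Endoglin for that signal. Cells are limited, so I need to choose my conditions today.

The obvious first move is starvation followed by a brief burst of flow in 0.2% serum, since that maximizes induction. But lung vessels are bathed in ligand, so I should work out what I would be supplying. Serum fraction times 0.5–15 ng/mL BMP9 gives 1–30 pg/mL at 0.2%, and 100–3,000 pg/mL at 20%. Only the latter clears ALK1's half-maximal concentration of roughly 50 pg/mL.

That choice changes the answer in HUVECs. Losing Endoglin dulls their half-hour response in dilute serum, makes no visible difference in 20%, and pushes pSMAD1/5 above control after a day of flow in 20%. I cannot assume that mouse cells with a deletion will match, so I must look.

Most of my cells will therefore stay unstarved in 20% serum. I will compare genotypes under static, low-shear and high-shear conditions, lysing at 30 minutes and 24 hours. I will also spike in BMP9 to see whether our serum lot leaves room for more signal. Spare cells can go to the starved comparison. I will report likely reliance only if the mutants fall short with ample ligand.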